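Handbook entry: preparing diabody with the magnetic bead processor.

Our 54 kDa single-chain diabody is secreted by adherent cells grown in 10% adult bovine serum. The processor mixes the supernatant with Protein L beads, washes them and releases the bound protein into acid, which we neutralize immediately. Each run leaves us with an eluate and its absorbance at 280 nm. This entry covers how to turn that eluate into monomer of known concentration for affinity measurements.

The absorbance comes from everything the beads retained. Although Protein L is listed as not binding bovine immunoglobulins, serum holds so much IgG that slight retention can matter. Albumin bound to product can also carry over, as can a kappa-chain species of about 50 kDa that size exclusion leaves with the monomer.

1. Load culture supernatant directly, since it is dilute. If starting from plasma, first precipitate at 50% ammonium sulfate saturation and redissolve in PBS to shed most albumin.
2. Exchange the neutralized eluate into PBS at pH 7.2 and run a bovine IgG ELISA. The evidence for carryover comes from one construct in plasma, so let your own reading decide whether steps 3 and 4 are needed.
3. Mix with Protein G beads and **keep the liquid**. IgG binds, while the Fc-free diabody should stay in solution. Try an aliquot first, and omit this step if the product binds.
4. Calculate removal as 1 − (IgG mass after / IgG mass before), using masses because volumes change. Measure diabody recovery too.
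5. Run Superdex 200 to separate monomer from dimer and aggregates. Albumin complexes mostly emerge early.
6. Silver-stain about 500 ng per fraction on a nonreducing 8% gel, and compare reduced samples. Disulfide-linked light-chain dimers fall to about 25 kDa, while the diabody stays near 54 kDa. Identify product and albumin by blot, because nonreduced albumin migrates nearby.
7. Pool the cleanest monomer fractions without the dimer shoulder, and only then assign a concentration. If kappa chains remain, use an antigen-negative control to see whether they disturb the binding assay.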